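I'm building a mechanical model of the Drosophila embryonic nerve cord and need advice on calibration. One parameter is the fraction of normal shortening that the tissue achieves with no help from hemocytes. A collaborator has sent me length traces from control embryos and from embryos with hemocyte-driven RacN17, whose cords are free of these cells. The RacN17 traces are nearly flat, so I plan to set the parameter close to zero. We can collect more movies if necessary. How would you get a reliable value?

Calibrate on embryos that have no hemocytes at all. In the RacN17 embryos, the cells remain in the head and keep loading it with collagen IV. The gut herniates, the cord deforms, and shortening falls below what a hemocyte-free embryo manages. Your model would mistake that damage for an inability to shorten unaided.

Ask your collaborator to proceed as follows.

1. Use a serpent allele that abolishes hemocyte formation. An early hemocyte driver with UAS-hid is an alternative, but it needs its own validation. Include a cord label independent of GAL4 and a marked homolog for recognizing control siblings.

2. Stain a parallel batch at stages 13–14 and again later, searching the entire embryo for hemocytes, especially the head. Ideally, confirm that cord collagen IV is low and that none has piled up anteriorly. If killing is incomplete, increase expression or declare the depletion partial, in which case your parameter is probably too high.

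3. Watch for herniation, kinks and severing from the first frame to the last. Report their rates and keep those traces apart from the main fit.

4. Record length and tail position every few minutes from stage 15. Fit the roughly three-hour rapid phase and nine-hour slow phase separately, with ages matched.

5. Compute S = (initial length − final length)/initial length. Your parameter is S(depleted)/S(control), and one minus that ratio is the hemocyte-dependent share.

Don't try to rescale the old traces. The evidence rests on few embryos and gives only the direction of the error, which you can check by overlaying the old and new curves. Collagen may not explain all the extra damage, either. Finally, removal also takes away corpse clearance, so the parameter represents shortening without hemocytes and cannot be read as shortening without collagen.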